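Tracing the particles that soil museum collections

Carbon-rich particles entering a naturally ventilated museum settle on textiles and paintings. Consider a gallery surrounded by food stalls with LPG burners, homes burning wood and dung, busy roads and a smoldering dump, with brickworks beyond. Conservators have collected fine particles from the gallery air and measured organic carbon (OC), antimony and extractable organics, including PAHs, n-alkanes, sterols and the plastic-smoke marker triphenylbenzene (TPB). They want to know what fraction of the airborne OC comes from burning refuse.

Chemical mass balance expresses each marker concentration as C_i = Σ_j F_ij S_j, where F is a source's marker-to-OC ratio and S is its OC contribution. The obvious source list would skip the food stalls' burners, which emit little carbon and have no exclusive marker. Yet gas exhaust can be very rich in PAHs. Any source taking over one of those PAHs needs extra OC of roughly S_gas × F_gas/F_source. Thus, omitting a percent or two of OC can enlarge the refuse estimate by around half. TPB, as a single uncertainty-weighted constraint, cannot hold it in place.

Begin, therefore, with LPG among the base sources, borrowing a natural gas profile if needed. Assess other small sources by F_ij S_j/C_i. A source can reasonably be left out if it is absent locally or explains little of every fitted marker.

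Fit TPB, PAHs and odd and even alkanes together. Consult the modified pseudo-inverse normalized matrix to learn what drives refuse burning, watching benzo[ghi]perylene and the C30 and C32 alkanes. Test for collinearity as well. If the brickworks cannot be separated from biomass and must be excluded, explain that their OC may be misassigned or left unapportioned.

Next, remove gas alone and compare every contribution. Weigh R² and χ² together with residuals and knowledge of neighborhood fuels. Similar statistics can conceal quite different answers, and explaining more OC does not establish an improvement. Predicted TPB above the measured value suggests that refuse is standing in for something else.

Then vary the refuse and biomass profiles singly, matching local practice and using stigmastanol to recognize dung. Smoldering can nearly double the refuse figure, while biomass can change severalfold. Check TPB against antimony on logarithmic axes, expecting only moderate agreement.

Give the conservators the base estimate with its range. These effect sizes are thinly documented, so that range must come from the gallery's own reruns.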